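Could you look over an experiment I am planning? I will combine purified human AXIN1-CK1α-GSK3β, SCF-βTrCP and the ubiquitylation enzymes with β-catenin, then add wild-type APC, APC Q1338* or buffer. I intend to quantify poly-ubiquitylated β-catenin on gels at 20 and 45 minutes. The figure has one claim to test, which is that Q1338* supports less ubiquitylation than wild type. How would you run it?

Run it as planned, with fully active kinases. This assay becomes misleading when you ask whether a truncation does anything at all, since partly active APC can look the same as buffer. That question calls for partial GSK3 inhibition in every tube. Your claim concerns a shortfall from wild type, which the ordinary reaction can show.

Match the two APC concentrations, run replicates side by side, and divide poly-ubiquitylated β-catenin by the total in each lane. Expect Q1338* to fall slightly below wild type, and build the figure around that comparison.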